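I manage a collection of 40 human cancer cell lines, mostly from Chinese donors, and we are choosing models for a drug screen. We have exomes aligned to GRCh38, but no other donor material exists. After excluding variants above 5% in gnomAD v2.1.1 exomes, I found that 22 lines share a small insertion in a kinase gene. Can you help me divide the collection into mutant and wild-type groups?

A cell line's exome contains its donor's inherited variation alongside changes acquired in the tumor or in culture. Your filter recognizes only inherited alleles recorded in one old release, which lacks some extremely common ones. You could therefore be grouping lines by a polymorphism.

Start by normalizing the calls and looking them up in current gnomAD, using each donor's ancestry. Treat an empty result as unknown. Set aside anything above 5% in its exomes or genomes, ExAC, 1000 Genomes or a Chinese population panel, then try another local panel if your insertion remains.

In tumor exomes, the move to v4.0 can increase removals by around a quarter. The evidence is slim and may not carry over to cell lines, so compare releases on your own calls with 100 × (new removed − old removed) / old removed.

Inspect quality flags and allele numbers before abandoning an interesting variant. Suspect inheritance if most carriers show 40–60% variant reads, remembering that copy number changes distort this check. Without donor normals, your mutant group remains tentative.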